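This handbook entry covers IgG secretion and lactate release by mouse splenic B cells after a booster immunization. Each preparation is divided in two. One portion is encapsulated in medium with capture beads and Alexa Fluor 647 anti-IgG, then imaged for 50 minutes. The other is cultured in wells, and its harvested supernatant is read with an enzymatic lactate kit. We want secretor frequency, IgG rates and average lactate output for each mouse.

Live B cells can destroy Alexa Fluor 647 fluorescence when an enzymatic lactate mix shares their droplets. Here the kit touches only harvested supernatant, so that interaction cannot occur and the standard analysis applies.

1. Select droplets containing exactly one cell and check their tracking, so that each trace belongs to a single cell.
2. Calculate the bead-to-droplet fluorescence ratio in each frame, because captured IgG draws the probe onto the beads.
3. Convert ratios to concentrations using purified IgG standards imaged with the same settings. Stay within the calibrated range, since the beads have limited capacity.
4. Multiply the slope of concentration against time by droplet volume to obtain each secretion rate. Count secretors against the usual detection limit from empty droplets, which captures background noise.
5. Read lactate from the plate standards, subtract the medium blank and multiply by culture volume. Divide by cell number and culture time so that preparations are comparable.
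6. Report both measurements per mouse, because they come from different cells.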